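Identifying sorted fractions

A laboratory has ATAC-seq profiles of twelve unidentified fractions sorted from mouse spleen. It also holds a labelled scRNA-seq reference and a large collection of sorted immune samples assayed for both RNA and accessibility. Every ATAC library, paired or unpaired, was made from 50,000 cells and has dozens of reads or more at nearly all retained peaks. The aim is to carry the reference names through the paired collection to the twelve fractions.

Use the peaks as usual. Gene activity scores can improve label transfer when the profiles are individual cells, probably because most peaks go undetected and pooling by gene reduces the noise. These libraries already pool thousands of cells and cover their peaks well, so that reason for giving up distal enhancers is absent. Score the paired samples against the reference by RNA, fit a partial least squares regression predicting those scores from normalized peak counts, and apply it to the fractions. Assign each fraction its highest-scoring type.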